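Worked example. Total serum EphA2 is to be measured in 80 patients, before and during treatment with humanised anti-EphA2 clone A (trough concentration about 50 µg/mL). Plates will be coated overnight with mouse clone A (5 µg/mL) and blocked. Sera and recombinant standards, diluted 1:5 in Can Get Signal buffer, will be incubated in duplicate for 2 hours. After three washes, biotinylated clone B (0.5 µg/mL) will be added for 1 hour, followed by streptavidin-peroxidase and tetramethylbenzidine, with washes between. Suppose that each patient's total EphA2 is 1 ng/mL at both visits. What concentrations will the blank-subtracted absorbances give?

Your standards, blanks and duplicates could all look excellent while the treatment samples read wrongly, because the standards contain no drug. The step they cannot check is capture: humanised clone A binds the same epitope as the mouse clone A on the plate.

At trough, 50 µg/mL becomes 10 µg/mL in the well, or about 67 nM antibody, against 0.2 ng/mL EphA2, a few picomolar. Assuming a roughly nanomolar dissociation constant, only about 1% of the EphA2 has that epitope free. Some complexes will dissociate over two hours, but the plate probably holds only around a tenth as much antibody as the solution, with only part of it active, so released antigen mostly rebinds drug. The complexes then leave in the washes, before clone B arrives.

Other serum components could also alter recovery relative to the standards. At 1:5 this is usually a modest bias, and it should be similar at both visits, so it would not explain a collapse on treatment. Can Get Signal buffer will not remove specific competition by the drug.

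Expect about 1 ng/mL before treatment (0.2 ng/mL in the well), but near-blank absorbances during treatment, probably equivalent to less than roughly 0.1 ng/mL and possibly unquantifiable. This would look like marked EphA2 suppression although the total is unchanged. To measure total EphA2, use capture and detection antibodies that compete with neither the drug nor each other, such as clone B and a third clone. Confirm recovery in baseline serum preincubated with drug at trough and peak concentrations.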